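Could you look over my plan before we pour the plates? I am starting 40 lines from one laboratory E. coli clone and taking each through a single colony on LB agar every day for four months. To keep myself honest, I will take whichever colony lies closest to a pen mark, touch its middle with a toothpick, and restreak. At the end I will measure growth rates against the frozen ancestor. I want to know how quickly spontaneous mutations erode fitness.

Touching a randomly chosen colony with a toothpick is the customary transfer, but it randomizes only which colony you use. The cells still come from one region. The starved middle is thought to favor stress survival and the rim fast growth, and you would repeat that selection daily. Expect center picking to give slower, more stress-tolerant lines and to exaggerate the decline in growth. Switching to the rim would understate it.

The essential change is to propagate from the whole colony, thoroughly mixed.

1. Make your pen mark before inoculating, and take the nearest isolated colony.
2. At the same colony age each day, lift all of it, rim included, without touching a neighbor.
3. Vortex it in 1 mL of sterile phosphate-buffered saline until no clumps remain, so that any viable cell could found the next colony.
4. Streak or spread promptly, using a dilution that gave separate colonies in a pilot.
5. Every so often, plate dilutions to count viable cells per colony, N. Each transfer represents about log₂N generations.

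Report the decline per generation, because older colonies fit more doublings into each transfer.

Faster mutants will still gain while each colony grows. Models put the excess of beneficial mutations at roughly a fifth to a third, with harmful ones under-represented, but the figure depends on the model and could be higher. To gauge yours, simulate growth to N, draw one random founder, and repeat for your number of transfers, with and without mutations affecting growth. Compare mean fitness, variance among lines, and the fraction of lines beating the ancestor with your measurements. Several combinations of mutation rate and beneficial fraction may fit, so report the compatible range and sequence the lines to count mutations.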